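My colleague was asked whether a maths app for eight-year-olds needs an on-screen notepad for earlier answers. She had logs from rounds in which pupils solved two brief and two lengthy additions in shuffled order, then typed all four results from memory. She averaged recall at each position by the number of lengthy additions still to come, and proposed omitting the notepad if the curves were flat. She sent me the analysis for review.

Flat curves would not justify dropping the notepad. Children remember a lengthy addition's own result less well, although solving it adds nothing to that result's wait. Here the longest waits belong to brief additions, whose advantage can cancel real forgetting.

Redo the comparison among results sharing both position and own length, discarding unmatched contrasts. Then fit a logistic model with pupil, categorical position, session, own length and number of lengthy additions following. Base the notepad decision on that last coefficient, and report the own-length cost separately. Future rounds should vary how many additions are lengthy.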